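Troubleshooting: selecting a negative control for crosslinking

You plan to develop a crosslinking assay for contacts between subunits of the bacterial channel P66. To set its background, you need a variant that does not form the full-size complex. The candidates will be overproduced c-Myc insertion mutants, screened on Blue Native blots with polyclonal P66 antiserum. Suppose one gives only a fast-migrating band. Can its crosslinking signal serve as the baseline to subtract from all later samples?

Do not adopt the candidate on that blot alone. Among overproduced, c-Myc-tagged P66 mutants, one shows only a smaller form with antiserum even though anti-tag antibody reveals its full-size complex. If your candidate is like it, you could subtract real subunit contacts from every later measurement. Simply switching antibodies is inadequate, because anti-tag misses C-terminally tagged P66 that antiserum detects.

1. Verify that the candidate reaches the membrane and is soluble in 1.25% digitonin. Material left in the pellet never gets onto the gel.
2. Divide each extract between two 4–16% native gels. Include untagged wild type at matching expression and a strain without P66.
3. Develop one blot with antiserum at 1:10,000 and its twin with anti-c-Myc at 1:500. This comparison matters most. Reject the candidate if either shows a specific full-size band.
4. Keep it under consideration if both show only smaller forms while wild type assembles fully.
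5. Examine function in the candidate and both controls. Collect at least 100 channel insertions over three or more planar bilayers in 1 M KCl, compare conductance with wild type, and include a cellular assay. P66 mutants with matching antiserum patterns differ in function, so the blot cannot supply this answer. Inactivity alone does not qualify a control, since an assembled channel can have a damaged pore.

A labmate might ask, "How much can I trust the pair of blots, and what if one just comes up empty?"

The pair recovers bands that either antibody alone misses, but it does not resolve every mutant. Even agreement leaves room for a complex that forms in the cell and falls apart on extraction, so use a qualifying mutant as a baseline only for similarly prepared extracts. An empty lane counts as no evidence. Try more antibody and longer exposures first, without counting on a rescue. If it stays empty, record what each antibody detected and choose another candidate.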